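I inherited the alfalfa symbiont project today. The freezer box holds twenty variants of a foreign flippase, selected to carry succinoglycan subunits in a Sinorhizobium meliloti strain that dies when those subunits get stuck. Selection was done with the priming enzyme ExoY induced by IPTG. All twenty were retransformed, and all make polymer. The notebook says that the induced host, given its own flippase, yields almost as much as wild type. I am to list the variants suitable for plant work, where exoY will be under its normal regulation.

If I listed all twenty now, I could be sending the greenhouse mostly alleles that cannot keep a cell alive. The reassuring yield belongs to the native flippase. It doesn't tell me how much activity survival takes, or how much harder life gets for a barely adequate variant under normal ExoY expression.

I'll first measure each variant's polymer per cell mass against wild type and the selection host with its own flippase. Low yield, small colonies or odd shapes would warn me of marginal function.

The deciding experiment needs a new host, with exoY untouched and an inducible native flippase at another site. I'll keep that copy on while placing each variant behind the resident flippase promoter and ribosome-binding site, so that construction doesn't select suppressors. Then I'll plate dilutions of all twenty with and without inducer, beside native and unmutated foreign controls, and record colony size and the uninduced-to-induced count ratio.

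Leakage could fake a pass, so I'll delete the extra copy from the growers and recheck polymer. My list will have a separate column for each background.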